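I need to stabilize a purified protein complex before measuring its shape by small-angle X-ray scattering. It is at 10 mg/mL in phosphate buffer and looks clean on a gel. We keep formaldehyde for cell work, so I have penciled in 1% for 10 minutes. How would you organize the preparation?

Change the reagent first. Ten minutes in 1% formaldehyde can clump isolated proteins and disorder their assemblies, so you could end up measuring an artifact. Use freshly dissolved BS³ near pH 7.4, starting at 1 mM for 30 minutes, and stop with 20-50 mM Tris, pH 8. Overall shape usually survives 1-10 mM for up to an hour. Your fallback is 0.1% formaldehyde for 20 minutes at most. Whichever you use, measure untreated complex too, and reject treatments that lift the background-subtracted curve at the smallest angles.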